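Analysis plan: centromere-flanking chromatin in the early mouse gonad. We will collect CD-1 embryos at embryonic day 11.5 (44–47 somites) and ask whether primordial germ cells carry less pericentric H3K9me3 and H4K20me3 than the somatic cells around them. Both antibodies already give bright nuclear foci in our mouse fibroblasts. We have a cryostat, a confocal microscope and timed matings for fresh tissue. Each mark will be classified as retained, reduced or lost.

Routine fixation can make both marks look almost absent from these germ cells while somatic neighbours stain normally. The neighbours therefore cannot validate a negative result. Additional fixation preserves the signal, so step 3 matters most.

1. Fix tissue for three hours in ice-cold 4% paraformaldehyde and cut cryosections, since H3K9me3 stains unreliably in paraffin.
2. Thaw the slides and remove the embedding medium with PBS.
3. Post-fix on the slide in 4% paraformaldehyde for 30 minutes at 37 °C, then rinse in PBS. Give a companion slide only ten minutes at room temperature, which is insufficient and will expose any dependence on fixation.
4. Omit heat retrieval. Cryosections stain without it, and citrate alone does not prevent false H4K20me3 loss in paraffin.
5. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum.
6. Incubate overnight at 4 °C with antibodies against the mark and OCT4, then apply fluorescent secondaries and DAPI.
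7. For nuclear spreads, dissociate fresh, pooled gonadal regions in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain for the same targets.
8. Using identical imaging settings, compare mean intensities between cell types across whole nuclei and within above-background regions coinciding with dense DAPI. Germ cell pericentromeres cluster less, so small, faint DAPI foci will not count as loss.

We will classify a mark as lost only if post-fixed sections and spreads agree. We expect H3K9me3 to be retained with some reduction, and H4K20me3 to be clearly reduced but present. The section evidence for this approach is limited and qualitative, and altered epitope availability is only a suspected cause, so we will report the companion slides and spreads as well.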